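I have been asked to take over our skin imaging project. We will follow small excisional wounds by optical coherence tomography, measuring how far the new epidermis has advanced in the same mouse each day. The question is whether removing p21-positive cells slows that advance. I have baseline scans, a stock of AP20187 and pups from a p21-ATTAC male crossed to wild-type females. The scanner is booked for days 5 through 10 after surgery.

Those pups carry one transgene copy at most, which may kill too few cells for any scanner to detect a delay. I will intercross carriers and select homozygotes by genomic qPCR for both drug and vehicle groups. The booking must move too, because wound edges make p21 from stored mRNA in as little as 90 minutes, and these cells matter most early. I will give 2 mg/kg just before wounding and scan on days 0–3. Results differ between labs, so I will check dermal depletion by staining extra mice for p21 protein at 24 hours.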